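A fungal geneticist naturally assumes that fewer colonies from a mating mean fewer cells fused. But in some species, mutants unable to merge their nuclei fuse perfectly well and still give few colonies, probably because the products arrest or die.

A biochemist likewise expects an obstacle to translation to reveal itself through ribosomes parked on the RNA. Some obstacles show none, probably because the ribosomes drop away. Each measurement has a hidden entry requirement: keep growing, or keep holding on.

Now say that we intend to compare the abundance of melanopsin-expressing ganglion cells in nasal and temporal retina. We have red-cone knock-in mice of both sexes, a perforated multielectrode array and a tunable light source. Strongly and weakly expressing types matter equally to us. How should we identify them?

The customary test, 10 s of light under synaptic blockade, has its own entry requirement. Photocurrent corresponds to fusion, and spikes to colonies. Weak currents probably cannot trigger spikes alone, and roughly two thirds of candidates can vanish, leaving what is probably a comparison of M1 cells. Reports are mixed, so measure how many a second test adds in each region.

Do that test first, without drugs. Use two spectra that excite cones equally, both saturate rods, and differ in melanopsin excitation. Over ten 10 s steps of each, demand more late firing to the melanopsin-rich spectrum with no corresponding onset difference. Then apply blockade. The two lists may barely overlap, so accept a cell from either.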